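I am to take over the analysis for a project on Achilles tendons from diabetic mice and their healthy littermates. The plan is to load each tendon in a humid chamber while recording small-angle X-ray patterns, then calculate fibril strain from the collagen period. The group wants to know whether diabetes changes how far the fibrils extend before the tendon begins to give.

My strain formula, (D − D₀)/D₀, will only tell me who reaches the longer period if both groups set out from the same one. I know that 30 mM methylglyoxal in vitro cuts D₀ by about 1–2 nm in rat-tail tendon. That dose is far above physiological levels, and a shift in diabetic mouse tendon is unproven. I shouldn't presume either a shift or a match.

My first job, then, is to compare first-frame periods at one pre-stress and hydration. For scale, I need our measurement precision and the healthy tendons' own extension to yield. If the gap falls within precision or is small on that scale, plain strain will serve.

If it is bigger, a different start could pass for a different finish. My first attempt would be absolute D at tissue yield, using the 0.2% offset. I would report both parts of Δextension = ΔD_yield − ΔD₀, diabetic minus healthy, with strain and stress.

I'll have the script plot starting periods before it computes any strains.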